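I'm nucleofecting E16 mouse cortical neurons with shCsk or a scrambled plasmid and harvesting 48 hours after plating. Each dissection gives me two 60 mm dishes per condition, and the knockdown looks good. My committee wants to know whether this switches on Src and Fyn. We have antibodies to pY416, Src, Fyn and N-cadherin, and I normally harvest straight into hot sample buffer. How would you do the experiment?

A pY416 band from whole neurons sums kinase at the plasma membrane, where Csk is recruited, with internal kinase that sees little Csk. The internal share probably dilutes the response, and the band can look flat despite real activation. Immunoprecipitating Src or Fyn would collect both shares again. I would pull down surface proteins and read the kinase that accompanies them. That rules out your hot harvest, which would strip the unlabeled kinases from their partners.

Work on knockdown and scrambled dishes together. Rock the intact neurons for 30 minutes at 4°C in PBS containing 0.5 mg/mL sulfo-NHS-biotin, and quench with two washes of 50 mM glycine in PBS. Scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. After an hour on ice, sonicate and centrifuge for five minutes at 5,000 × g and 4°C.

Set aside an input aliquot. Give the remaining supernatant an hour with streptavidin-Sepharose at 4°C, then wash thoroughly in 50 mM Tris, 150 mM NaCl and 2 M urea. Boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT. Probe them for pY416 on one membrane, using constant proportions that a dilution series shows are unsaturated.

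For each culture, divide the pull-down signal by the input signal. Divide the shCsk ratio by its scrambled partner's, and run a one-sample t test against one across dissections. Show your committee the separate signals too, because more pull-down signal with steady input is what supports local activation.

Include a no-biotin dish, a cytosolic leakage marker and a streptavidin blot. Probe the pull-downs for Src and Fyn to assess recruitment, but don't normalize to N-cadherin, whose surface level can rise with kinase activation. Your conclusion will cover surface-associated Src family kinases collectively. The method has had little validation, so let a pilot determine how many dissections you need.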